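A hasty reader would conclude that the protein TDP43 must form droplets to splice RNA, since replacing the aromatic residues of its disordered segments impairs both. Yet two of those residues support splicing separately. Changing only the phenylalanines prevents droplets and largely spares splicing.

Similarly, an influenza polymerase mutant unable to grip RNA caps travels faster through the nucleus, probably in part because it also lets go of a host enzyme. Another cap-binding mutant keeps that partner and moves normally. In both cases, unnoticed damage makes the intended target seem more important than it is.

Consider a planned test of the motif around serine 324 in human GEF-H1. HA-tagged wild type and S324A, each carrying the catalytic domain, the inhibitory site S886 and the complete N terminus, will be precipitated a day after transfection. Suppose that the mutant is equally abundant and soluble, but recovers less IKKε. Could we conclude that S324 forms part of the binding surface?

That inference assumes that the substitution changes only its own neighbourhood, although a distant effect would give the same faint band. Here the unnoticed damage is to regulation. S324A raises S886 phosphorylation and weakens binding, and S399A raises it further and abolishes detectable binding. Both bind again once S886A is added, so a contact assigned from the single mutant would be unfounded.

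Unlike the TDP43 change, this one cannot be made smaller, so block the side effect instead. Run wild type, S324A, S886A and S324A/S886A together. Measure IKKε and phospho-S886 per unit of precipitated bait. Judge the double against S886A, since lifting inhibition can itself increase binding. Recovery shows that S324 is not essential, although partial recovery leaves room for a contact role as well.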